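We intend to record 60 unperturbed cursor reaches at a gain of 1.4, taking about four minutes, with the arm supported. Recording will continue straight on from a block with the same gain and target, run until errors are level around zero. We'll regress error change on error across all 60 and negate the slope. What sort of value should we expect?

People usually ask about fatigue, but four minutes with a supported arm makes that unlikely. A single fit over a whole series is more interesting, since merging unlike parts can distort both, much as averaging a neuron's spikes at opposite phases hides its locking to a stimulus. In reaching, early trials spent learning the gain pull the rate down, and have to be excluded.

That requires a learning phase inside the recording. Yours ends in the preceding block, so all 60 trials are already steady state.

Fit them all, with an intercept, and expect a value around one. Report it with its confidence interval as an index, rather than a fraction corrected, because independent noise also gives one.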